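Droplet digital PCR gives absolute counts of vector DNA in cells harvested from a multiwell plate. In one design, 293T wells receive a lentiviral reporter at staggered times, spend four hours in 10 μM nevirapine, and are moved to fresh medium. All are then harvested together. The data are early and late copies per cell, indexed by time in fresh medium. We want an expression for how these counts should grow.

Each newly counted copy comes from a particle that survived the wait, resumed synthesis and reached the assayed region. For N particles decaying at rate d during a pause T, the survivors number N exp(−dT). If each normally yields product at rate k, residual drug C gives an initial slope of approximately

kN exp(−dT)/(1 + C/K).

Taking d = 0.3 per hour, T = 4 hours and K = 0.1 μM gives 0.3kN with perfect removal, or 0.15kN with 1% carryover.

Crucially, the perfect-removal version tends to overestimate recovery despite including decay. Evidence is limited and carryover is unproven, so predict nearly flat initial counts, especially for late products, and allow a fitted lag or a fraction that never resumes.

To estimate these, collect zero-hour, hourly and much later points alongside untreated and continuously inhibited wells with matching medium changes. Keep one common scale and compare against the initial untreated slope. Vary washing, dose and T, inspect residuals after removal, and validate on an unfitted schedule. Time in fresh medium equals synthesis time only if the measured restart is prompt.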